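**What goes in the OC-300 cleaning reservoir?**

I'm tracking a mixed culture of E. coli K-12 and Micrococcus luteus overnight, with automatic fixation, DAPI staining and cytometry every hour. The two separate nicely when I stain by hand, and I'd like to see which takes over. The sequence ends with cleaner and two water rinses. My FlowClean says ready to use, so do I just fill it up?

**Best answer:** Dilute it to 1% first, using 3 mL plus 297 mL ultrapure water. Flush the whole sample path after each reading and keep both ultrapure rinses. Straight FlowClean hardly beats water at removing cells, and both straight and 10% solutions can warp DAPI patterns, probably through lingering protease and detergent. That could resemble a takeover. You will still carry over around 1–4%, so don't aim for 0.1%. Evidence across species is sparse, so check water blanks after each organism and compare patterns against hand staining and water-only washing.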